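Anyone counting dairy herds given medically important antimicrobials in feed would assume that matching mill invoices and farmer interviews settle the number. Yet products sold directly by veterinarians never pass through a mill, and farmers can leave them out too, perhaps forgetting brief treatments. The two lists agree while omitting the same herds.

Fly geneticists can be similarly reassured. They switch a gene back on using a fragment of its own control DNA, and find that different constructs all fail to restore a behaviour. But the fragment, present in every construct, can itself disturb that behaviour for unknown reasons. In both fields, the confirming test inherits the weakness of the first.

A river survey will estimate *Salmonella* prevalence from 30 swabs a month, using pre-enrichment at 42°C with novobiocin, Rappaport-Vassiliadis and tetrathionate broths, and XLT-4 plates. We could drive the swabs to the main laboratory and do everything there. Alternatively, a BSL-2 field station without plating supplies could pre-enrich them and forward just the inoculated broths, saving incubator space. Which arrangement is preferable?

Under the second arrangement, everything we learn must come through a selective broth. The two tubes correspond to the invoices and interviews, and cells that grow in neither correspond to the veterinary sales. Changing broths, like changing fly constructs, leaves the troublesome element in place. Prevalence would come out too low, however well the tubes agreed. Unlike sales records, though, the missing evidence cannot be requested months later, because it is a perishable culture.

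Both broths can miss surface-water *Salmonella* that grows when the pre-enrichment is plated directly, possibly because stressed cells cannot tolerate them. Two negative broths therefore do not establish a negative swab. Choose the main laboratory. After 20–24 hours of pre-enrichment, transfer 1 mL into 10 mL tetrathionate and 0.1 mL into 10 mL Rappaport-Vassiliadis, and also streak the pre-enrichment onto XLT-4. Read all plates after 24 and 48 hours at 37°C, confirm suspect colonies, and record "not detected" only if all three routes fail.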